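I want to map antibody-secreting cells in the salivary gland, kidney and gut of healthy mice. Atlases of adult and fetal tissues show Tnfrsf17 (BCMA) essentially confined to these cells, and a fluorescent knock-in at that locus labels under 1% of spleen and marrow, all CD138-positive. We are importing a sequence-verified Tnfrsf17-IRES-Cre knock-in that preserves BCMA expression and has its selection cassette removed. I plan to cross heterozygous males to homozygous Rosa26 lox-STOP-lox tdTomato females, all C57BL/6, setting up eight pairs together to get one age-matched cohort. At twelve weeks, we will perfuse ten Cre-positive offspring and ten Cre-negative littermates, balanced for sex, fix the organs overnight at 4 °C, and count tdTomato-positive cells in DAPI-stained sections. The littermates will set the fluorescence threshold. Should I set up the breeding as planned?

Your cross avoids several common problems. The cassette is gone and BCMA is preserved, so the allele is unlikely to disturb plasma cell survival. Cre comes from the father and the reporter from the mother, so the reporter cannot recombine during sperm development. Kidney and gut autofluoresce, but tdTomato is bright, and identically fixed littermates will reveal that background along with any reporter leak.

What will a red cell mean, though? The fluorescent knock-in shows cells expressing Tnfrsf17 around the time you look. Your reporter will show every cell whose ancestors ever made enough Cre to remove the STOP sequence. The adult and fetal atlases are reassuring for the stages they sampled, but they could miss a brief, weak pulse in the early embryo or a rare progenitor. Sequence verification cannot exclude that either.

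If such a pulse occurs, a few embryonic cells could hand the label down to whole stretches of kidney tubule, salivary acini or intestinal crypts. Antibody-secreting cells are scarce in healthy kidney, so even slight labelling of other lineages could outnumber them. You would probably recognise a red tubule, but scattered stromal cells could pass for plasma cells with only DAPI to guide you. Your Cre-negative littermates would stay dark and give no warning, because the unwanted signal requires Cre.

I think the line is more likely to be specific than not, but none of your evidence tests its recombination history. Finding out from the full cohort would cost about four months and eight litters, whereas a first litter examined at weaning takes six or seven weeks.

So set up one or two pairs first. Section all three organs from several Cre-positive weanlings and co-stain for intracellular immunoglobulin light chain, since CD138 also marks epithelia. If the red cells are immunoglobulin-rich and the surrounding tissue is dark, start the eight pairs. If other lineages are red, use the direct fluorescent knock-in for your map instead.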